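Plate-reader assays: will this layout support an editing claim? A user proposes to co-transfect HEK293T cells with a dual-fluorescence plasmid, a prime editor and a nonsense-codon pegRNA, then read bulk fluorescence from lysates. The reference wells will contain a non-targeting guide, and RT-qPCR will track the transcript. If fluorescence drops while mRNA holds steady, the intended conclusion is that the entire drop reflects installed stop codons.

Add nickase controls and sequence the target before drawing that conclusion. The proposed layout supports only a statement of protein reduction. On a transfected reporter in these cells, a guided nickase lacking reverse transcriptase yields somewhat less protein than an editor with a non-targeting guide, and reading lysates does nothing to remove that difference. Steady mRNA is no reassurance, because the transcript stays similar with the nickase too.

To fix the layout, cross both proteins with both pegRNAs, targeting and non-targeting. Use one GFP-free guide backbone and equal DNA throughout, and harvest at 48 hours. Lower signal in targeted than non-targeted nickase wells identifies targeting background. Matching losses in both, against the non-targeted editor, identify the plasmid swap. No loss in either means none is detectable.

If fluorescence loss outstrips the edited read fraction, the reader need not be faulty. Background may contribute, as may sequenced plasmids that were never expressed or edited. Obtain more than 50,000 reads per amplicon, and report efficiency as the share of mapped reads carrying the edit without indels.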